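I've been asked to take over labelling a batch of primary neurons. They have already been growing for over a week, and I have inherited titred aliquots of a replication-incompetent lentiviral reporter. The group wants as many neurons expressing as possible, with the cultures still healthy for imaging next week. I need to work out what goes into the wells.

My instinct is to add vector alone, but these neurons have had time to build a hyaluronan coat, which probably keeps some particles out. I'll loosen it with bovine testicular hyaluronidase, made up that day at 90 U/mL in complete medium. Warm stock will form a third of each well's final volume, giving 30 U/mL, and the vector goes in straight afterwards. Both must stay for at least two days. I expect more labelled neurons without extra death, though the evidence is slim, so I'll check both against wells without enzyme.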